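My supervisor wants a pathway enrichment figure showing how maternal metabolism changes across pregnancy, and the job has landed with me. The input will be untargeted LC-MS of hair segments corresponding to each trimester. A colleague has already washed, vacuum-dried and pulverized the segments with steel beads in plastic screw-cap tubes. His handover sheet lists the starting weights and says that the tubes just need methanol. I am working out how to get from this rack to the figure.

What catches my eye is that the tubes awaiting methanol are the ones he milled in. Their walls will be abraded, and solvent would release plastic contaminants even from good tubes. Those could be misannotated as metabolites or suppress real ones. Filtering against blanks helps with the first problem only, so a pathway could look uninvolved simply because its members went undetected.

Luckily, everything is still dry. I will tip each powder into a fresh, tared tube, leaving the beads and residue without scraping or rinsing. I will weigh it, and only then add 1 mL of methanol and extract. His starting weights no longer describe what is extracted, so my trimester comparisons will use intensity divided by transferred mass.

Before enrichment, I will remove features below three times their level in milled, mock-transferred blanks and look for polymer series among the survivors.

I have only slight evidence about how much transferring helps. Spare tubes will let me check, by comparing total signal and feature counts from blanks extracted where they were milled with those from transfer blanks.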